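Dear student,

A peptide chemist naturally expects desalting to improve a mass spectrum. Yet the standard cleanup can yield fewer identifications than none at all. Some peptides are lost, and others are probably drowned out by detergents and polymers that come through with them and impede ionization.

A marine chemist expects pooled extracts to give more color in a surfactant test. Instead, negatively charged molecules from one extract keep positively charged ones in the other from being counted. Both chemists are measuring something whose neighbors reduce its signal.

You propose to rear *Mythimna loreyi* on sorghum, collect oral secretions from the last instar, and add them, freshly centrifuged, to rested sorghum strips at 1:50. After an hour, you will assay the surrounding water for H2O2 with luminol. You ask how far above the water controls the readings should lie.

Your peroxide will have neighbors too. Secretions accompany it as detergents accompany peptides, and luminol is exposed to them as the dye test is to the pooled extract. I suspect your readings will barely exceed the controls, or even fall below them, making sorghum seem indifferent. In rice work, this insect's crude secretions suppress the light at a tenth of your dose and can erase the apparent burst.

Diet may matter, so first compare the signal from 2 µM H2O2 in water and in your diluted secretions. If they reduce it, separate by size, since further dilution also costs you elicitor. Dialyze at 3.5 kDa, repeat the check, and test the inner fraction at 1:100, sampling from baseline through five hours.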